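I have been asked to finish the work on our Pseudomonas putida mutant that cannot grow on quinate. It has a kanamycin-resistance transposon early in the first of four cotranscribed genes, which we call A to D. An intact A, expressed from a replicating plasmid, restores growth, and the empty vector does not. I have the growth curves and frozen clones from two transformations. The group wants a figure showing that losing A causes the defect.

Before drawing anything, I need to know what the plasmid restored. The transposon may have silenced B, C and D, and the cloned A matches the chromosome. Even a replicating plasmid can recombine there. One crossover beyond the transposon would put the plasmid promoter and an intact A ahead of B, while two flanking crossovers could remove the transposon. The downstream genes could then account for none, some or all of the growth.

Do my controls cover that? The empty vector has no A sequence to recombine through. Kanamycin resistance survives a single crossover. Both transformations agree, but downstream expression can return in every clone. The evidence for recombination as the cause is indirect, and nobody can give me a rate for this locus, so I must examine the rescued strains themselves.

1. I will grow the wild type, mutant, empty-vector strain and rescued clones under conditions where all grow and the wild type expresses the operon. I will split each culture between the quinate assay and RT-qPCR for B, C and D. This matters most.
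2. I will test for repair with chromosomal primers outside the cloned region, and for integration with one vector primer and one chromosomal primer. Recovering free plasmid would not exclude an integrated copy.
3. I will read these together. If growth returns while B to D stay silent, A suffices for rescue. If their expression returns too, I can claim only the operon.
4. In that case, I will supply only B to D to the mutant, or make an unmarked in-frame deletion of A and complement it from a distant site with minimal shared sequence. Either strain needs its expression verified.
5. I will also look for an equally polar insertion that leaves A functional. Normal growth there would argue against downstream loss alone, so A could still matter even if this rescue is confounded.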